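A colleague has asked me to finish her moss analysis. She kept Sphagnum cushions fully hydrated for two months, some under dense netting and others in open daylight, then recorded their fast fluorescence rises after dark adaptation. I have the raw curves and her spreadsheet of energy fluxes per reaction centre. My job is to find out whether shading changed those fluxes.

Fluorescence starts rising more slowly when photosystems share excitation, so standard fluxes come out low. Shade can change this sharing, faking or reversing a difference.

For each curve, I need readings at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm):

VJ = (FJ − F50)/(Fm − F50)

W = (F100 − F50)/(FJ − F50)

WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)

C = (WE − W)/[VJ × W × (1 − WE)]

I'll multiply that curve's F50-based fluxes by 1 + C and test corrected and original values side by side. The model is only lightly tested, so I'll flag any conclusion that changes.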